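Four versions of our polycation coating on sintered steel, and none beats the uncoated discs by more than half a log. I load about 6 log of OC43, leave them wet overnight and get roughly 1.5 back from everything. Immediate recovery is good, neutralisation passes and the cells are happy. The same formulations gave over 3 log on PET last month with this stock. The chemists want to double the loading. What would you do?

I'd hold the loading and fix the test. Your uncoated discs lose about 4.5 log overnight, and 1.5 is probably near your detection limit, so even an excellent coating could not show much benefit.

1. Most likely, the steel itself is responsible, since even stainless filter material can cut recoverable OC43 by several log during long wet contact. Check the grade, especially for copper infiltration, and try washed, passivated 316L, without assuming it is inert.
2. The inoculum may wick into the pores and dry or become unrecoverable, which immediate recovery would miss. Shorten contact, use a sealed humid chamber and elute by vortexing the whole disc.
3. The virus may be decaying under this run's conditions, which would show on PET too. Check temperature and humidity.

Run uncoated discs, solid steel and uncoated PET at 0, 0.5, 2, 6 and 24 hours. Loss beyond that on PET is the substrate's effect. Also hold virus overnight in medium previously soaked with a disc, where loss would indicate leaching. RT-qPCR on the eluates helps too: missing RNA suggests retention, while plentiful RNA without infectivity indicates inactivation.

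Then retest all four coatings, with coated PET as a positive control, in a drying test, where steel may be inactive. Leave 75 µL uncovered in the safety cabinet until dry, about three hours, and confirm that bare discs stay close to uncoated PET before crediting the coating. Alternatively, use the longest wet time where bare discs lose no more than about 1 log. If neither works, rank them on solid steel of the same grade, provided it passes that check. Higher loading becomes worth trying if they still fail with healthy controls, since the pores may be soaking up the coating.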